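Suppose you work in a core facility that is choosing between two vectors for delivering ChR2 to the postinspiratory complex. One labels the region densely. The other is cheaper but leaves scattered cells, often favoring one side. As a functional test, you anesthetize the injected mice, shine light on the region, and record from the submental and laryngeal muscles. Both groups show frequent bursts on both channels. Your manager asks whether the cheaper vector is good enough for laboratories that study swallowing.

A quick tally would call the vectors equivalent, and it could be crediting the cheap one with swallows that never happened. When you recruit a small, unbalanced set of these neurons, both muscle groups may fire, but in the wrong order and only while the light is on. Perhaps the pattern generator never fully engages.

So how do you tell? Begin by giving each mouse water, which shows you its normal sequence. If it will not swallow, suspect the depth of anesthesia. Next, give 25 pulses at each of five lengths between 40 and 200 milliseconds, scattered across the breathing cycle. Expect most swallows in inspiration and just after it. A blank in late expiration tells you little.

Now come the two measurements that decide the matter. Take the time of the laryngeal peak and subtract the time of the submental peak. Then, for each animal and each kind of response, fit a line to burst duration against pulse duration.

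A swallow, once launched, finishes by itself. Its lag is positive, it carries on after a short flash, and its line is almost flat. The impostor has two clear bursts, a negative lag and a rising line, and it stays inside the flash. Give it its own column, headed atypical mixed. Your third column is for mostly laryngeal activity that follows the light, and your fourth is for silence. The third can include a little submental activity, so mark the cases you cannot settle. Try your rules on the water swallows, but judge by timing, since a real light-driven swallow may have only half the submental amplitude.

Finally, count cells on the left and right from coded slides, set the responses against both number and imbalance, and show the atypical animals separately. Judge the vectors on true swallows alone.

Hold the explanation loosely. Support is slim, it supplies no minimum cell count, and we cannot assume it applies to awake animals or other sites.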